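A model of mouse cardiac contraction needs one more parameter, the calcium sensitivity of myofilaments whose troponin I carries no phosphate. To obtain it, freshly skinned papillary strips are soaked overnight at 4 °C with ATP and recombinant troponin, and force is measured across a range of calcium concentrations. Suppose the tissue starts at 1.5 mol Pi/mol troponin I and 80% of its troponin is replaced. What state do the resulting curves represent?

Divide troponin I into two pools. With exchanged fraction f and starting phosphorylation P, the native pool, if unchanged, contributes (1 − f) × P, here 0.3 mol Pi/mol.

The incoming pool contributes nothing only if it stays unphosphorylated. However, fresh tissue probably retains kinases that work overnight despite the cold and without added cAMP. If incoming molecules gain q phosphates on average, then:

Total = (1 − f) × P + f × q.

The total can approach 1 in rat muscle, and even singly phosphorylated troponin I can lower calcium sensitivity. These curves may therefore represent a partly desensitized state.

Kinase inhibitors address only the second term. Dephosphorylating beforehand leaves all night for phosphate to return. Removing both terms requires dephosphorylating last.

After exchange, therefore, wash away ATP and then EGTA. Apply lambda phosphatase at 3,000 units/mL with 1 mM MnCl₂ for one hour at room temperature, wash into relaxing solution and measure immediately. Other proteins lose phosphate too, which the model should acknowledge.

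Because q is inferred and may differ in mice, measure the total on Phos-tag blots before and after treatment.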